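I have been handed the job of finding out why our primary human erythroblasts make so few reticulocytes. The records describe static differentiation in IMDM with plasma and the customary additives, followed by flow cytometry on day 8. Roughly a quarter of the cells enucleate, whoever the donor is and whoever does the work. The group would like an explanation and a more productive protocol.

My first instinct is to adjust the additives or timing, but that leaves the main ingredient untested. Every run used IMDM, which is far from blood in its nutrients and salts. Even a tenth part of plasma will not fix that, and a shared constraint would look just this reproducible.

So I need human plasma-like medium (HPLM) running beside IMDM, with at least three donors divided between them. I would expect something like twice the enucleation, and more cells overall. Only the base should differ. Both arms will get the same seeding density, feeds on days 3 and 6, and the three supplements that are enough in HPLM: EPO (3 U/mL), holo-transferrin (500 µg/mL) and human serum (2%).

A percentage could flatter a dying culture, so on day 8 I will calculate viable count × CD235a-positive, DRAQ5-negative fraction ÷ input cells, leaving out extruded nuclei and checking slides.

This approach has little independent confirmation, and nobody knows which HPLM ingredients matter. For now, I will tell the group that our figure applies to IMDM on day 8, and that the medium is my leading suspect.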